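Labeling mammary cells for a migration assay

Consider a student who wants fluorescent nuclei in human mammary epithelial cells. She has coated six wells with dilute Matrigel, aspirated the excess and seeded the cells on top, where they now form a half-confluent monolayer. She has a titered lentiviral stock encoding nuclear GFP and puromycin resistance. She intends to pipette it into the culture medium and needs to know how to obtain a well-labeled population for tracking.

The cells lie on top of the coating, with their upper surfaces bathed in medium. This geometry decides the protocol. Matrigel obstructs lentiviral delivery when cells are enclosed in the set gel and the vector must travel through it. Organoids that need labeling after embedding are therefore better placed in a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels, which lets the vector reach them. A coating underneath a monolayer does not separate the cells from the vector, so the student can use a standard adherent transduction.

First, she counts the cells in one well to estimate the number in each of the others. She reserves two wells as vector-free controls, one for background fluorescence and one for checking selection.

Second, she chooses three doses for the remaining wells, such as 1, 3 and 10 transducing units per cell. The volume of stock equals the cell number multiplied by the dose and divided by the titer. A range is useful because titers measured on one cell type transfer imperfectly to another.

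Third, she dilutes the vector in fresh medium, adds it to the cells and incubates overnight, following her laboratory's containment rules for lentiviral work. She replaces the medium the next morning.

Fourth, about three days after exposure, she counterstains a sample of the cells and divides the number of GFP-positive nuclei by the total. The untreated cells set the threshold for a positive signal. She keeps the lowest dose that gives adequate labeling without changing growth or shape.

Finally, if she needs nearly every cell to be fluorescent, she applies puromycin at a concentration established for these cells and continues until the untransduced selection control has died. After recovery, she replates the survivors on the same coating and begins tracking. No change of matrix is needed at any stage.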